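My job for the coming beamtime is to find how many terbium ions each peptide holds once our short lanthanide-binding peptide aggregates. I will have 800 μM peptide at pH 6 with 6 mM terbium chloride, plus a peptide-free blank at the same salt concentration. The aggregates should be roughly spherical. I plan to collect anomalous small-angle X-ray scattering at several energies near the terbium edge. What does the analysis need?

My first instinct is to subtract the blank and fit a homogeneous peptide–terbium sphere, but in this system that gives roughly ten times too many ions per peptide. The resonant signal sees terbium wherever it is concentrated, bound or not. My blank takes away only the bulk solution, and a model with one home for metal hands everything left to the peptide. Unbound salt gathering in the aggregates is the likely cause, though I shouldn't write that up as fact.

So I need three components in the sphere: peptide–terbium complex, peptide-free terbium chloride and water. I'll fit the nonresonant, cross and resonant terms together. The free parameters will be ions per peptide in the complex, the density and volume fraction of each solute phase, particle concentration and size distribution.

A ratio near two shouldn't alarm me, since the count includes ions held outside the single binding pocket. The phases can trade off in the fit, so I'll call it a model-based estimate. The number I hand over will come from the peptide phase alone.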